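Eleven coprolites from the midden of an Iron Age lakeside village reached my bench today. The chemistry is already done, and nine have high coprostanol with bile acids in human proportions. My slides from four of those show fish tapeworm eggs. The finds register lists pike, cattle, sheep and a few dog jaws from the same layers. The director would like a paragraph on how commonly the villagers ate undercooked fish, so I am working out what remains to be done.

I should sequence host DNA from all nine before writing anything about villagers, including the five without eggs, since they make up the rest of my denominator. Dogs lived here and catch fish tapeworm too, and a coprolite with convincingly human lipids can be full of dog DNA. Nobody has a reliable figure for how often, so I need to check our own material.

I will extract about 0.25 g from each core and request 2–4 million shotgun reads, with blanks and midden soil alongside. After removing duplicates, I will assign reads of at least 24 bases against a broad database covering dog, human and livestock. Then I will record dog reads (D), human reads (H) and D/(D+H). There is no validated cutoff, so I also need securely attributed coprolites for comparison. The reads should be short, with terminal C-to-T damage, and I must ask whether those jaws were butchered, because eaten dog would leave DNA too.

Where lipids and authenticated DNA both indicate a person, I can count one. Anything dominated by dog leaves the tally as possibly canine, and failures stay unconfirmed.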